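Toxicologists use video of beating cilia to find the dose at which airway tissue suffers. But a largely dead culture can score well on both beat rate and active area, possibly because loose cells are moving. The two scores are extracted from one set of brightness fluctuations.

Physiologists, similarly, shine near-infrared light into exercising muscle and get matching oxygen values at two sensor spacings. Both are probably diluted by the fat above, whose oxygen changes less. Measurements exposed to the same error can't audit each other.

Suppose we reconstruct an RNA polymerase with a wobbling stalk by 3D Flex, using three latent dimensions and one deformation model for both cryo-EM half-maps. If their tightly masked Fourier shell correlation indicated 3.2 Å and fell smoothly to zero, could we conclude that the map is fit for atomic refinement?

Again we have a pair with a common ingredient, so an error can pass for confirmation. Here the deformation model, like the video or the fat, touches both results. It may give them matching noise, and if that sits in the solvent, masking hides it. We would be approving the map prematurely.

So inspect the unmasked curve as far as Nyquist, beside one from conventional focused refinement. High-resolution correlation peculiar to the flexible map suggests overfitted background, however clean the masked curve. In that event, use the flexible map just to place the stalk, filtered well short of the affected resolutions, and refine the entire polymerase against the focused map.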